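When a green protein tag's glow decays unusually fast, it is easy to declare that the protein has found a partner. In cells given the inhibitor dynasore, that can be wrong. The drug has a brief fluorescence of its own, which can outlast rinsing and enter the measurement.

Botanists face something similar in frozen leaves. One part of the photosynthetic machinery emits across the wavelengths used to watch another, exaggerating the energy passing between them. Each measurement has two sources of light and assigns everything to one.

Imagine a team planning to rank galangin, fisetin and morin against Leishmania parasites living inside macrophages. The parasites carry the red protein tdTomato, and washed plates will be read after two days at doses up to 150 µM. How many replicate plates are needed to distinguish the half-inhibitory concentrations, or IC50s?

These wells also hold a second emitter. The three compounds, all sugar-free flavonols, raise red background at tens of micromolar, probably by lingering like dynasore and overlapping the reporter as the leaf emissions overlap. Lost parasites seem still present, and the ranking may reflect glow as much as potency. More plates would only make that error more precise.

Because washes and blank subtraction may not remove it, put the replication into stained slides. Count the intracellular parasites in 200–500 macrophages per culture, fit IC50s, and let variation between independent infections set the number of repeats. Use plate readings only at doses shown to add no light to uninfected cells.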